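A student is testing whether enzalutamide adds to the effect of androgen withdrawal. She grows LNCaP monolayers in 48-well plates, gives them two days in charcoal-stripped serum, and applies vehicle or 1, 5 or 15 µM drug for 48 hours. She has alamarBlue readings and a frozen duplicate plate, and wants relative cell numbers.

Dividing treated by vehicle fluorescence assumes unchanged dye reduction per cell, which enzalutamide can apparently increase.

Write blank-corrected fluorescence as F = Nq, where N is cell number and q is reduction per cell. Relative to stripped-serum vehicle, F/F₀ = (N/N₀)(q/q₀). Fluorescence can therefore rise with dose while N stays flat. Cell-free wells have N = 0 and reveal nothing about q.

She should measure DNA, D, on the duplicate plate and report D/D₀ as relative cell number. Then R = (F/F₀)/(D/D₀) estimates q/q₀. Evidence is limited, so she should check R in independent repeats.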